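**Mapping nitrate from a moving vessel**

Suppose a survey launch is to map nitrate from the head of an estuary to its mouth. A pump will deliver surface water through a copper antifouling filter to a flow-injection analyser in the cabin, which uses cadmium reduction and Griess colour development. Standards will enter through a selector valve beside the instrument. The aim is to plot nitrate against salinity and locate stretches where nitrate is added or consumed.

The supply line is part of the assay, whether the analyser is submerged or sits on a bench. Passing estuarine water through a copper filter lowers the Griess nitrate signal, by a fifth at the mild end and by most of it at the severe end. Because the loss tends to increase with salinity, it can bend a mixing curve and be mistaken for biological removal. Field knowledge of the effect rests on filter assemblies in a single estuarine system, and a shipboard filter should be treated as carrying the same risk.

Calibration gives no warning, since the standards enter downstream of the filter. Sending them through the entire line is also inadequate, because a cadmium system can measure clean solutions correctly through copper. Proposed explanations include destruction of the diazonium intermediate by Cu(I) and disturbance of nitrate reduction.

The remedy is a copper-free supply. Filter the analyser's feed through 0.45 µm polyethersulfone, and choose plastic holders and guards as a safeguard. Routine filter renewal can be tried against fouling. The copperised cadmium column stays in place.

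Where a copper component cannot readily be replaced, proceed as follows.

1. Take fresh survey water at high and low tide, and determine its nitrate independently by a copper-free route.
2. Pass each batch through plastic, through the component, and through plastic once more. Measure triplicates and reproduce real standing times, including pump stops.
3. Require the opening plastic result to match the independent value, and service the analyser if it does not.
4. If the component reads below that result beyond replicate scatter, remove or bypass it and recheck recovery. The comparison reveals bias but leaves its mechanism open.
5. If all values agree, retain it provisionally and verify survey readings against independently analysed samples collected clear of the intake.

No constant factor can restore transects already measured through copper. Flag them, and base the mixing curve on water supplied through plastic.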